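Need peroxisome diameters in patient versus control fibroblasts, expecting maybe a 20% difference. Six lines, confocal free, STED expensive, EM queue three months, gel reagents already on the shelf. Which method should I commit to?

Commit to expansion with the free confocal, and budget one short STED session to validate it. Fibroblast peroxisomes are roughly 100 to 300 nm wide, so confocal alone will largely report its own blur. Fourfold expansion gives about 60 to 70 nm effective resolution, enough to detect a 20% shift in mean diameter across many organelles.

I would use a U-ExM style protocol: fix in 4% PFA, anchor with acrylamide and formaldehyde, denature in SDS at 95 °C, and stain afterwards, which improves labelling and shrinks antibody size error. Label the membrane with PMP70 or PEX14, since matrix markers such as catalase underestimate the outline and may be cytosolic in patient cells. Pilot the antibodies on one control and one patient line first. Image cells near the coverslip with a high-NA water objective, using pixels around 80 to 100 nm and z steps around 300 nm.

The main risk is that peroxisomes expand by a different factor from the gel, and differently between genotypes if their protein content differs. Measure the expansion factor for every gel, then compare that same pilot pair by STED without expansion. If the patient to control ratios agree, carry on with all six. For absolute diameters, use a peroxisome factor, expanded width divided by STED width, since neither the gel nor another structure such as the nucleus is a reliable stand-in.

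Run three independent cultures per line at matched passage and confluence, with patients and controls in every batch. Measure 15 to 20 cells per culture blind, taking the short-axis width so that elongation does not masquerade as enlargement. Record length and number too. Your biological n is the number of donors, so analyse line means or use a mixed model. With three per group, variation between donors will probably limit you more than resolution.

Switch to STED throughout if the pilot ratios disagree or staining remains too patchy to outline the membrane. EM is better if you need ultrastructure or the peroxisomes prove too small to resolve, so join the queue now if cancelling is free.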